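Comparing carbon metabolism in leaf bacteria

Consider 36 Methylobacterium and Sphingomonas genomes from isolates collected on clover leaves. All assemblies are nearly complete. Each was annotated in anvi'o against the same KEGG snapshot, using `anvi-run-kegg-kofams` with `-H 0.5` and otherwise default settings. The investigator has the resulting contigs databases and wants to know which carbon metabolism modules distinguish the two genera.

Module completeness depends on how KEGG Orthologs (KOs) were assigned. It becomes inflated when an annotator accepts arbitrary matches to KOfam profiles that lack bit score thresholds, as MicrobeAnnotator v2.05 does. Such calls must be removed or rescored. These genomes, however, were annotated with anvi'o, which skips those profiles by default. There is nothing to remove, and the ordinary calculation can proceed on the existing annotations.

The run has also dealt with divergent homologs. For proteins left unannotated, anvi'o considered hits passing an e-value cutoff of 1e-5 and half the bit score threshold, the fraction set by `-H 0.5`. It assigned a KO only where those hits agreed.

The comparison takes five steps.

1. Prepare a tab-delimited external genomes file giving the name and contigs database path of each isolate.

2. Run `anvi-estimate-metabolism` on that file, using the KEGG snapshot employed for annotation. Request matrix output to obtain a completeness value for each module in each genome.

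3. Apply one criterion for presence throughout, such as 80% completeness, and retain the underlying fractions. A simple five-step pathway with four steps represented is 80% complete.

4. For each carbon metabolism module, tabulate the median completeness in each genus and the proportion of isolates meeting the criterion. Rank the modules by the difference between genera.

5. Examine the genes behind the differences that will be reported. Align the proteins with reference sequences, confirm their conserved domains, and look for other pathway genes nearby. Short modules deserve particular attention because one assignment can change their status.

The report should give the software version, KEGG snapshot, bit score fraction, and presence criterion. Its conclusions concern genetic potential, since a homolog can act on a related substrate. Where a claim rests on the use of a particular carbon source, a growth test on that compound provides a direct check.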